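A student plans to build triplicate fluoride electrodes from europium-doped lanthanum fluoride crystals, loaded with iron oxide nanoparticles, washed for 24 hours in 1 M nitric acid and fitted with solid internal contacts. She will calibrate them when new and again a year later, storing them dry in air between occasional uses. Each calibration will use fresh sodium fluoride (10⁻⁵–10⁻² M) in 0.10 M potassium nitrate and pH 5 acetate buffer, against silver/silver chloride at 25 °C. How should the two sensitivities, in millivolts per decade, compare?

Both calibrations should give nearly the same slope, close to the Nernstian value of −59 mV per tenfold increase in fluoride at 25 °C. The range is above the usual detection limit, the nitrate holds ionic strength nearly constant, and pH 5 keeps both HF formation and hydroxide interference small.

A year of dry storage and occasional use could alter the surface or the solid contact. To reduce the slope, however, ageing would have to make the membrane less responsive to fluoride or open an electrical leak around it. Lanthanum fluoride is a very sparingly soluble crystal, with no plasticiser or ionophore to lose, and dry storage is normal for it. The acid wash precedes both calibrations. Drift at the contact mainly adds the same voltage to every reading, shifting the intercept, while mild surface changes mostly slow the first readings.

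The original expectation therefore holds. Both sensitivities should be roughly 56–59 mV per decade in magnitude and agree within a millivolt or two per decade, even if the absolute potentials have moved.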